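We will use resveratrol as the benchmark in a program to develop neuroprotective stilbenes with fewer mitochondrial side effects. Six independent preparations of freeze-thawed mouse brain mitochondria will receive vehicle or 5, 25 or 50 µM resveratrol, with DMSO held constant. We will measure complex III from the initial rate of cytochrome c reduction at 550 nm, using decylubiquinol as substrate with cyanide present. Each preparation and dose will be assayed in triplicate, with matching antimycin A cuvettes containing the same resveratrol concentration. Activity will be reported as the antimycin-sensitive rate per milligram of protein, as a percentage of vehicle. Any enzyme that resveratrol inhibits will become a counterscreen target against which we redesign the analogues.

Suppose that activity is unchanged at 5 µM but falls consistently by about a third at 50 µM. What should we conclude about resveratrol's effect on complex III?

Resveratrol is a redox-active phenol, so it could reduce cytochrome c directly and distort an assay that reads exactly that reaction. The reported activity is a difference between two rates, so which of them changed? It would fall if the total slowed, but also if the rate with antimycin rose. Putting resveratrol in both cuvettes corrects for a side reaction only when that reaction is equally fast in each. Here it could share quinol and cytochrome c with the enzyme and carry more electrons once the enzyme is blocked. The subtraction would then remove too much, especially at the highest dose, and a percentage of vehicle would conceal this.

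I would therefore not yet call the loss inhibition, since the program could end up redesigning stilbenes against an assay artifact. For each preparation, I would compare the total rate and the antimycin rate separately with vehicle, with confidence intervals on both changes. If the total drops while the background holds, inhibition is supported. If the background climbs while the total holds, the result suggests nonspecific electron transfer, and if both move, both effects may contribute. Complex III should stay off the counterscreen list until that comparison supports a real loss.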